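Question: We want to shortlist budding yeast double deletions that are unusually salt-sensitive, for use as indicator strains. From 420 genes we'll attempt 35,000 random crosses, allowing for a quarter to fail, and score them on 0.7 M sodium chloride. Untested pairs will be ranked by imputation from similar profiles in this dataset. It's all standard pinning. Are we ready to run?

Best answer: Look at how much any two profiles will have in common. Methods that borrow from similar cases must first recognise them, using items recorded for both. When each case gets its own random selection, the shared portion is the sampled fraction multiplied by itself, and recognition probably becomes erratic.

After failures you'll have about 30% of the 87,990 pairs, leaving roughly 37 partners for comparing two genes. Mistaken neighbours could push your best indicator strains off the shortlist.

I'd hold the robot for one computational test. When half or more of a map goes unmeasured, giving a random panel complete profiles can improve imputation over scattering. This hasn't held in every lab, so take the closest dense map available, mask it many times under each design, including your failure rate, and see which better recovers strong negative scores.

If it's the panel, pick 92 genes by lottery and cross them with everything, each other included. That uses 34,362 attempts, and leaves about 52 shared partners if failures fall randomly. Put the other 638 attempts into random pairs outside the panel. Exclude their scores from neighbour finding and model fitting, and check the predictions against them before choosing strains.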